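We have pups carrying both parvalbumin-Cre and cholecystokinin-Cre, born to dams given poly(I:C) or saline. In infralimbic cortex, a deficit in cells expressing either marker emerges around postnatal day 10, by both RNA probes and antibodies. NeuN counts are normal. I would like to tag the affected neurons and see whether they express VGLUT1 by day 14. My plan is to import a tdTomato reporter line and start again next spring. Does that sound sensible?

What stands out is that the deficit has only just appeared at day 10. Neurons that lost their markers so recently can still contain Cre, so a virus may reach them in your existing colony.

Before importing anything, co-stain day 10 sections for Cre and both marker proteins, and adjacent sections for Cre and both transcripts. In each animal, calculate the percentage of Cre-positive cells with neither marker. If it exceeds the saline value while Cre cell numbers stay level, you have access.

In that case, deliver a Cre-dependent fluorescent herpes simplex vector on day 10 and collect on day 14. AAV is usually too slow for this interval. Score every fluorescent neuron for the markers, GABA and VGLUT1. The excess of marker-negative cells over saline is the population you want, so measure leak separately in Cre-negative pups. Add an apoptosis stain to support your NeuN counts.

Support for this approach is limited, and the window's length is unknown. If the affected cells lack Cre, try an earlier injection or import the reporter.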